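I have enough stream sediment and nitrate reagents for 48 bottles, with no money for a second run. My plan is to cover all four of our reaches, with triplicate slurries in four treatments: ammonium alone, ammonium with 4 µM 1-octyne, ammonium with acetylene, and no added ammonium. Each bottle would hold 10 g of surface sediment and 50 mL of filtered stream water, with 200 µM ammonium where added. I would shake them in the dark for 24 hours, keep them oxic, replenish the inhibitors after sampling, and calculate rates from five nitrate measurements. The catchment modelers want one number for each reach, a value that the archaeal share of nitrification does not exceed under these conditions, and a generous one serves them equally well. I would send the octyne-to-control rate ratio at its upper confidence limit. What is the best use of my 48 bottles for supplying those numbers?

Because the modelers only want a ceiling, what matters is whether anything could push your ratio below the true archaeal share.

The obvious weakness is octyne delivery. At 4 µM you have just 0.2 µmol in the water, with a headspace and 10 g of sediment competing for it. But if too little reaches the bacteria, some keep nitrifying and the ratio rises, so your ceiling still holds. The same goes for any comammox bacteria that escape inhibition. Suppressing the archaea would be the harmful error, but 4 µM is a dose at which they are expected to be largely spared, and sorption only lowers their exposure.

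Each bottle also holds 10 µmol of ammonium, or 1 µmol per gram. Oxidizing a tenth of that raises nitrate by about 20 µM, which five measurements should resolve against an ordinary stream background. A very active sediment could run short within the day, but the control would run short first, again raising the ratio, and you would see its curve bend.

Nitrate consumption could push the ratio down, since taking the same amount from both rates hurts the smaller one more. However, oxic shaking should suppress most denitrification, while darkness and plentiful ammonium discourage nitrate uptake. Your acetylene bottles will show whether background nitrate drifts when ammonia oxidation is blocked, so they earn their place.

You could drop two treatments and run six bottles each of control and octyne, but consider what that buys. With 10% scatter between bottles and a ratio of 0.40, triplicates give a one-sided 95% upper limit near 0.47, and six replicates give about 0.44. Your modelers are equally happy with either. Even the bottles without added ammonium, which don't enter the ratio, are no real sacrifice, and they show how far the amendment stimulates each sediment.

I'm fairly confident this design will give defensible ceilings for your incubation conditions. Run it as planned, with four reaches, four treatments and triplicates, and send the upper confidence limit for each reach.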